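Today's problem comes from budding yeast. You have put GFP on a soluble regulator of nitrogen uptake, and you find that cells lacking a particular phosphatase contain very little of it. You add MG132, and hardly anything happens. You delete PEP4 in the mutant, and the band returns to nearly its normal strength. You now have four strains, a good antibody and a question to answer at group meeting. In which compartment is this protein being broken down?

A band's intensity tells you how much protein survived, but it carries no record of where that protein was. Deleting PEP4 disables much of vacuolar digestion, and that digestion also supplies amino acids. So the deletion might change TORC1 signaling and remove the phosphorylation that condemns your protein. That chain of events is still a hypothesis, and we don't know how common it is. But you can get excellent rescue with no sign of vacuolar entry.

Your most valuable move is to look. Stain wild type, both single mutants and the double mutant with CMAC, and measure GFP inside and outside the vacuole. If you have stopped digestion of something delivered there, it should pile up there.

Then turn to the phosphatase mutant with working proteases. GFP is tough and outlasts its partner, so expect a glowing lumen and a fragment around 27 kilodaltons. Divide that fragment's signal by the sum of fragment and intact fusion. The fraction should climb in the mutant and sink when Pep4 is gone. Run a tagged, endocytosed transporter alongside to prove you can see this.

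Third, compare migration before and after treating the extracts with phosphatase. If the rescued protein carries less phosphate, you may have removed the trigger for its destruction.

Two supporting jobs remain. Examine individual cells from independent cultures, because perhaps only some recovered. And test other routes: show that your MG132 protects a known proteasome substrate, then chase the double mutant with cycloheximide. If decay continues, block both pathways. Compare untreated levels too, since cycloheximide activates TORC1.

What do you tell the group? With vacuolar accumulation and Pep4-dependent GFP release, say vacuolar degradation. With cytoplasmic recovery, say that loss depends on vacuolar proteases, perhaps indirectly, at an unknown site. With today's blot alone, offer both explanations.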